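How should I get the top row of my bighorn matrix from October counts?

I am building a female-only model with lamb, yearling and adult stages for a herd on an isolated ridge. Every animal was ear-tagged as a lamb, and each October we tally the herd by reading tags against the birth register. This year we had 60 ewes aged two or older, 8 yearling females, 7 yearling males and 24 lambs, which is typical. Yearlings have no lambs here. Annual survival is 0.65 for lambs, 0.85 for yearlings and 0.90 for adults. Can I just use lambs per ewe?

Yes, you can. That ratio causes trouble when observers judge age by appearance and record some yearlings of both sexes as ewes. The denominator then swells by an unknown amount, and applying the ratio only to adults predicts too few lambs. In that case you would pool all yearlings with the ewes and count yearling females twice in the model.

Your ages come from tags and a birth register, so your 60 ewes really are adults, and you need no correction.

Take R = 24/60 = 0.40 and halve it to get 0.20 female lambs per adult ewe. With an October census, an animal must survive the year before she is counted with a lamb. This year's yearlings and adults will both be adults by then, so multiply 0.20 by each group's survival. This year's lambs will only be yearlings and contribute nothing.

Your top row is [0, 0.20 × 0.85, 0.20 × 0.90], or [0, 0.17, 0.18]. As a check, 0.20 × 60 returns 12 females, half of your 24 lambs.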